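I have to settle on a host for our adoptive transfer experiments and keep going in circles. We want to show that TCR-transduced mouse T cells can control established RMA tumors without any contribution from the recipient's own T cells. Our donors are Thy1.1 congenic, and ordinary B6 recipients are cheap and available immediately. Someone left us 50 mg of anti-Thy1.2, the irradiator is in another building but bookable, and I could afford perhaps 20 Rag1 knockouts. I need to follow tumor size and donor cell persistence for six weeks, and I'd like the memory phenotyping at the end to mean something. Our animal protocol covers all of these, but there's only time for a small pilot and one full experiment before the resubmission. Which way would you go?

I'd use the Rag1 knockouts, on a B6 background, because only they exclude host T cells for all six weeks.

1. Pilot with four mice, two receiving TCR-transduced and two mock-transduced cells. Start around 5 × 10^5 RMA cells s.c. and transfer 5 × 10^6 T cells i.v. when tumors reach about 5 mm.
2. Use the remaining 16 as eight per arm, randomized by tumor size, ideally with an irrelevant TCR as the control.
3. Measure tumors three times weekly and count Thy1.1 cells in blood weekly.
4. At six weeks, stain spleen and nodes for the introduced TCR, CD44, CD62L, CD127 and KLRG1, and test peptide recall.

The catch is that proliferation in an empty host produces memory-like cells by itself. I'd therefore run a parallel B6 cohort given 5 Gy the day before transfer, and base the memory claims on those mice, whose own lymphocytes recover. Include it in the pilot, with irradiated controls, since radiation also slows RMA.

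I'd leave the anti-Thy1.2 in the fridge. RMA is a Thy1.2-positive T cell lymphoma, so the antibody could treat the tumor directly.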